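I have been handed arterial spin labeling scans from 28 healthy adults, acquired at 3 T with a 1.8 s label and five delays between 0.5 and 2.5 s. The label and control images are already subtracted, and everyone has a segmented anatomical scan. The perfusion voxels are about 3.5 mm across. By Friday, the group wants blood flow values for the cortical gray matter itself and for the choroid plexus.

Both structures share voxels with cerebrospinal fluid (CSF), which receives labeled water even at these delays. Unmixing only gray and white matter would inflate cortical signal by roughly 10% and plexus signal by roughly 30%. So at each delay I'll solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 neighborhoods, with segmentation fractions as p. I'll quantify flow from mGM, checking that the plexus counts as gray. Since mCSF also collects arterial signal, it cannot measure blood–CSF exchange. Those percentages are provisional, so I'll also compare fits without CSF.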